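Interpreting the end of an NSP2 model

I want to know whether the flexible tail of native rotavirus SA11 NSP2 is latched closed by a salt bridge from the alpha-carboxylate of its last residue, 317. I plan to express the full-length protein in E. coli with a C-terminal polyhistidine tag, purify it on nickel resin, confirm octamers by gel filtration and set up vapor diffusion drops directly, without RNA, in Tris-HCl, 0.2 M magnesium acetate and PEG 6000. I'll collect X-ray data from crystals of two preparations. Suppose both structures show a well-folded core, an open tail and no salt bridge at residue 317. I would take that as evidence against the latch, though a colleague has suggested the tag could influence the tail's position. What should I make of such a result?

A protein chain has only one free alpha-carboxylate, on its final residue. When you add a C-terminal tag, the carboxyl group of residue 317 forms a peptide bond with the first linker or tag residue. It becomes an uncharged amide, and the free carboxylate moves to the far end of the tag.

Your construct therefore lacks the very group that would form the latch, and the result would not count against it. The salt bridge would be absent whether or not native NSP2 uses it, and an open tail is just what you might expect from breaking a real latch. Your colleague is right to question the tag, and the problem holds even if the tag is completely disordered and touches nothing. A folded core and normal octamers show that the rest of the protein is intact, while two preparations simply reproduce the same chemical change.

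Make a protein that ends exactly at residue 317, either untagged or with a cleavable N-terminal tag. Cleaving a C-terminal tag usually leaves extra residues, which would have the same defect. Confirm the intact mass, then crystallize it and look for density linking the terminal carboxylate to a basic partner. A closed, bridged tail that opens when you mutate the partner or add one residue would support the latch. An open tail with the native terminus would be meaningful evidence against it under those conditions, provided crystal contacts are not holding it open.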